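When does a sound calibration give a wrong answer? Food testers correct egg-allergen readings for the fraction their assay misses. That fraction can grow at trace levels, for reasons nobody has established, so a correction from heavily spiked cookies can clear a contaminated batch.

Materials scientists face something similar when clumping coated beads with polymer. Doses scaled from long chains are much too small for short ones, perhaps because the coating masks their attraction. In each case, the arithmetic silently treats unfamiliar material as familiar.

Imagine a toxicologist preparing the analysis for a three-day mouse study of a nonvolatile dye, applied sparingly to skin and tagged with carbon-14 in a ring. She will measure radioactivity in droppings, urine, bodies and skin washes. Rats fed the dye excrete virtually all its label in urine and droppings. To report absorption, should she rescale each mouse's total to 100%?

Rescaling presumes that her samples cover every exit, and her authority for that is the rat, her equivalent of the spiked cookie or the long chain. If mice breathe label out, absorption will read low, and rescaling will wrongly assign part of that loss to the washes.

Mice can indeed exhale what rats hardly do, despite low volatility and a ring label. On slim evidence, carbon dioxide can take about a quarter of the label absorbed from a small skin dose. The cause is unknown, and feeding studies in mice set no ceiling. Instead of rescaling, she should use sealed, ventilated chambers, pass the outgoing air through paired, iced traps of isopropanol and then 1 N sodium hydroxide for all three days, and add the exhaled radioactivity to the absorbed dose.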